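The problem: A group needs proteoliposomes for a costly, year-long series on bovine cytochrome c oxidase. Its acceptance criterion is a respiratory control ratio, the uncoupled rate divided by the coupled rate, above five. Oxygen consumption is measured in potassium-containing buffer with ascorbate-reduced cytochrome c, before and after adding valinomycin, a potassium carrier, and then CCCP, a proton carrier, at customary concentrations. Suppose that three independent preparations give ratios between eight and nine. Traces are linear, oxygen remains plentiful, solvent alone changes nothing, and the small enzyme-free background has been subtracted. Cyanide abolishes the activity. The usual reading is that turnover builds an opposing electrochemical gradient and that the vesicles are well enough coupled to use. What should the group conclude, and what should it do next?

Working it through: The respiratory control ratio reports coupling when the initial rate is restrained by an electrochemical gradient and the ionophores accelerate turnover by removing it. Bovine oxidase in vesicles, supplied with external cytochrome c, is the classic setting for this measurement. Valinomycin has the potassium it needs to collapse the membrane potential, and CCCP removes the remaining pH difference.

A falsely high ratio could arise if the additions stimulated oxygen consumption by another route. Solvent alone does nothing, however, and cyanide abolishes the activity, which argues against both a vehicle effect and chemical oxidation of ascorbate. Direct stimulation of the enzyme by customary ionophore concentrations is not a credible source of an eightfold increase.

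The denominator could instead be too small, since the coupled rate is slow and sensitive to background subtraction. Here the background is small, and three independent preparations agree well above the threshold. Bringing a ratio of eight down to five by this route would require the true coupled rate to be at least sixty percent higher than measured. Linear traces and plentiful oxygen also rule against depletion or a transient being mistaken for a steady rate.

Mixed orientation deserves consideration because reconstitution seldom inserts every enzyme the same way. Cytochrome c does not cross an intact bilayer, so oxidase with its binding site facing inward contributes to neither rate. Unincorporated enzyme and enzyme in leaky vesicles run quickly both before and after the additions, which pulls the ratio towards one. Neither population can manufacture a pass. The ratio does not establish proton pumping stoichiometry, but the acceptance criterion makes no such claim.

None of these alternatives survives the stated observations, and the usual interpretation can be held with high confidence. Turnover builds an opposing electrochemical gradient, and the membranes are tight enough to sustain it reproducibly. The group should accept the preparations and begin the series as planned.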